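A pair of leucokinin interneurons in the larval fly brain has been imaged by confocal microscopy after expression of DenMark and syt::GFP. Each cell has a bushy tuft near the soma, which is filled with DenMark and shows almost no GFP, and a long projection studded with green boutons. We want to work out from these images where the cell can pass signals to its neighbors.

Start with what glows. Roughly, signal = aD + bC, where D counts peptide-containing dense-core vesicles, C counts clear vesicles, and a and b are their reporter loads. For syt::GFP in peptidergic cells, aD can dominate. Bright boutons may therefore reveal nothing about b, and a dark tuft may have low D yet substantial C.

Two unknowns require more measurements. Locate D by leucokinin staining, and probe C with nsyb::GFP. A tuft carrying nsyb::GFP without peptide probably sends as well as receives. Because these preferences are inferred from one cell class, confirm output synapses by electron microscopy.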